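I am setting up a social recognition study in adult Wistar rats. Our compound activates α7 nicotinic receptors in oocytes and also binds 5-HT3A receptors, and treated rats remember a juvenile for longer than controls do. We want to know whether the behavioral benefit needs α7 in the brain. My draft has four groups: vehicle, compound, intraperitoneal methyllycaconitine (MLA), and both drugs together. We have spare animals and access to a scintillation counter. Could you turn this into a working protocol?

The most important change is to select the blocker by how many brain receptors it occupies. In mice, even 10 mg/kg MLA may cover only about a sixth. Under simple competition, occupancy f raises the agonist concentration needed by 1/(1 − f), which is about 1.2-fold at that level and 50-fold at 98%. Your compound could therefore work entirely through α7 and still survive MLA.

The low estimate rests on thin evidence, and MLA does block agonists in some laboratories, so check coverage in your rats.

1. Start with NS-6740, which enters the brain and desensitizes α7 with little channel opening. Pilot 3 and 10 mg/kg subcutaneously. The higher dose can nearly saturate mouse receptors, but rats may differ.

2. Confirm in oocytes that it inhibits your compound's α7 currents. Test your other targets too, especially 5-HT3A, which NS-6740 inhibits at micromolar concentrations.

3. Treat about four separate rats per dose, plus vehicle controls, using the behavioral route and timing. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and count. Subtract nonspecific binding, defined with excess MLA. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Make sure the value holds across incubation times, since dissociation lowers it.

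4. Give a nearly saturating blocker dose, followed by a low compound dose that works reliably. As a starting schedule, inject the blocker 10 minutes before the compound and 40 minutes before the first encounter.

5. Show that the blocker alone leaves recognition and exploration unchanged, and that it blocks a known α7 agonist on this schedule.

Losing the benefit then supports α7 involvement, while keeping it despite verified blockade argues against it. NS-6740 tests channel activation and may spare other α7 signaling, so knockout animals offer a useful independent check.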